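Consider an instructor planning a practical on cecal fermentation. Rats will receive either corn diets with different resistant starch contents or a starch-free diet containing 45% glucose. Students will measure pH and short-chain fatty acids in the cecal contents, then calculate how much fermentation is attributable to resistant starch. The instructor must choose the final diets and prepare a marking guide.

The glucose comparison could teach the wrong lesson. In dogs, such food causes diarrhea, which plausibly accounts for their high fecal pH and low short-chain fatty acids, whereas corn foods differing fourfold in resistant starch give similar fatty acid totals. Results depend on the laboratory, and rats may differ, so rehearse the starch comparison. Pilot the control for up to two weeks, checking stools, intake and weight against usual chow. If it fails, see whether pregelatinized starch passes the same test. Write the marking guide from tolerated diets alone.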